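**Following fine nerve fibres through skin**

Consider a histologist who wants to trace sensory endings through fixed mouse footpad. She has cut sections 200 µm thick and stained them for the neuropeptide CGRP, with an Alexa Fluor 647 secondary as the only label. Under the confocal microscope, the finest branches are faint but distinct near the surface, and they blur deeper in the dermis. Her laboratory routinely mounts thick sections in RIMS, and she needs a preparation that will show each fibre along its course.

Standard RIMS is a sensible choice for this specimen. The medium becomes a liability when a weak signal comes from a xanthene dye, such as fluorescein, rhodamine or Alexa Fluor 488. Its concentrated iohexol dims those dyes, and it then pays to replace much of the iohexol with other solutes. Alexa Fluor 647, however, is a cyanine. With no xanthene in the section, that reason for reformulating does not apply. The fibres blur because the tissue scatters light, which is the problem RIMS is designed to address.

Begin by washing the sections thoroughly in PBS, since unbound antibody adds background. If no stock of RIMS is available, dissolve 40 g of iohexol, sold as Histodenz, in 30 mL of 0.02 M phosphate buffer and adjust the pH to 7.5. The powder dissolves slowly, and the finished solution should have a refractive index near 1.46.

Next, cover each section generously with the medium and rock it in the dark at room temperature until it is evenly translucent. An overnight incubation is convenient. A cloudy centre usually means that the section needs longer.

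Place the section inside a spacer of matching thickness, fill the well with the same medium, and lower the coverslip without trapping bubbles. Choose an objective suited to the medium's refractive index, and adjust its correction collar if it has one.

Finally, excite near 640 nm and set the detector so that thin branches are visible without saturating the larger bundles. Dye classes differ in their response to mounting media, so inspect the first stack, as with any new stain, to confirm that fibres stand above background at the bottom. Collect the remaining stacks with the same settings and a consistent soaking time.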